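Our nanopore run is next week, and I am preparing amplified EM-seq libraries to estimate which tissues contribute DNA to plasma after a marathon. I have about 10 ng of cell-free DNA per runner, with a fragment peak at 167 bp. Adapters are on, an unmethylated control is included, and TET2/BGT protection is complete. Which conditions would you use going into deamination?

Your fragments are only about 167 bp long, so standard denaturation is appropriate. Switching to 67% formamide at 80 °C helps scarce, multi-kilobase DNA, probably because long strands are easily lost to a single heat-induced break. Short inserts run little of that risk, whichever sequencer reads them, and no benefit is established for them.

Add 4 µL formamide to 16 µL of cleaned DNA, giving 20%. Heat at 85 °C for 10 minutes, chill immediately and deaminate as the kit directs. Confirm conversion with your unmethylated control.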